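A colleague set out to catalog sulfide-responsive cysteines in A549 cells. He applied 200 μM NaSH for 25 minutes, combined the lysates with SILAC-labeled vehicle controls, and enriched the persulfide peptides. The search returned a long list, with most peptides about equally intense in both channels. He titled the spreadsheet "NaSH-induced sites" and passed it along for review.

Such lists arise because untreated cells already yield many enriched peptides. Induction shows only in the ratios, and his are flat, as can happen after brief sulfide dosing. He should drop the title and repeat a small comparison of vehicle, NaSH, and Na₂S₄ at matched dose and time, normalized to input. A broad rise with polysulfide alone would support "no detectable induction by NaSH," whereas two flat distributions would call for assay troubleshooting. Elsewhere, an hour to a day of sulfide can raise total persulfidation. That disagreement remains unexplained, so he should also check his cells by tag-switch gel.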